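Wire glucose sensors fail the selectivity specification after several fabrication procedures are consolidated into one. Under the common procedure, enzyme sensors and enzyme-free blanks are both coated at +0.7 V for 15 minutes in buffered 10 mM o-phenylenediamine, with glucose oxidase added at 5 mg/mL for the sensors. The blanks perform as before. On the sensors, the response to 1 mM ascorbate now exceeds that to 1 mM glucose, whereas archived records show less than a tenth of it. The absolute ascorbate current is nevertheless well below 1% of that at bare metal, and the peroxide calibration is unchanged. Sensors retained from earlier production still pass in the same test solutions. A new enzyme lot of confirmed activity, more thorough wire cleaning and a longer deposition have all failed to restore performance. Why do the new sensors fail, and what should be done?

The sensors have most likely lost glucose sensitivity because 10 mM monomer traps too little active enzyme. A dilute bath can still form a good barrier, and its higher enzyme-to-monomer ratio does not ensure better loading. Ascorbate rejection is still good and peroxide detection is normal, so the selectivity ratio probably fails through its denominator. Blanks cannot reveal this, and longer deposition adds little because the film stops growing once it insulates.

First compare absolute glucose and ascorbate currents on new and retained sensors. A much lower glucose plateau with similar ascorbate current confirms poor loading. If ascorbate has instead risen severalfold, the enzyme is disrupting the film, which is possible even below 1% of bare metal.

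Then check the old sensor procedure, especially its monomer concentration. Established co-deposition recipes for wires use about 300 mM o-phenylenediamine. More monomer does not help in every setup, so test it before changing production. Coat a few wires each at 10, 100 and 300 mM, keeping 5 mg/mL enzyme, +0.7 V and 15 minutes, with fresh solutions at matched pH, and compare their glucose slopes and ascorbate-to-glucose ratios. Also look for a changed buffer or a dropped enzyme adsorption step.

Restore whichever condition recovers the signal, and make the blanks to match. Failing that, deposit the polymer first, then dip-coat enzyme with albumin and crosslink with glutaraldehyde, which addresses either fault. Add a minimum glucose sensitivity to the specification so that this failure is recognized directly.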